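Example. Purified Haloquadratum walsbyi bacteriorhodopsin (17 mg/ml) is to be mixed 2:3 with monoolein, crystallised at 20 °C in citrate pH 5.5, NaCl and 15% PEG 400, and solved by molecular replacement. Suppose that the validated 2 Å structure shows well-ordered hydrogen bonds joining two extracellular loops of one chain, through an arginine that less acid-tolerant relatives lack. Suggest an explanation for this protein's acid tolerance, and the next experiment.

Monoolein and water form a lipidic cubic phase, in which the protein sits in a continuous bilayer and crystallises as stacked, membrane-like sheets. Molecular replacement supplies the starting phases, and at 2 Å a well-ordered arginine and its hydrogen-bonding partners can be placed with confidence.

Could crystal packing have created the bonds? That would be a serious possibility if they joined neighbouring molecules or involved a poorly defined loop. These join two loops of the same chain in a well-ordered arrangement. Packing forces are generally weak and tend to select conformations that a protein already adopts, so it is reasonable to treat the network as part of the fold.

The likely explanation is that the arginine fastens the two loops into a cap over the extracellular end of the proton pathway. Arginine remains positively charged and keeps donating hydrogen bonds in acid. The cap could therefore both stabilise the surface and hinder external protons from reaching the aspartate counterion of the retinal Schiff base, whose protonation turns bacteriorhodopsin blue and stops proton pumping. Relatives without the arginine would lack this protection.

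The next experiment is to replace the arginine with alanine, or with the residue found in those relatives, and compare mutant and wild type from about pH 7 down to pH 2, measuring absorption spectra and light-driven pumping. If the explanation is right, the mutant should behave normally near neutrality but shift its spectrum and lose activity under milder acid conditions than the wild type.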